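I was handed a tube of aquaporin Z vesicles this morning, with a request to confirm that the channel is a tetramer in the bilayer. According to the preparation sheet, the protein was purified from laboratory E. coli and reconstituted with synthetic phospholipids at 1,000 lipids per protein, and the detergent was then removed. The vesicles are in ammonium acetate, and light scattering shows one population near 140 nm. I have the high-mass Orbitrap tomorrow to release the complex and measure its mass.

I first need to decide how much supercharging this membrane requires. Vesicles made directly from cells carry only about 30–50 lipids per protein and tend to aggregate. For those, I would start with 5% glycerol, which adds modest charge and helps the spray survive long fragmentation runs. A borrowed liposome recipe would be a poor match there.

This sheet, though, says 1,000 lipids per protein, reconstituted from purified components. There is plenty of lipid to disperse and no protein crowding. These are exactly the particles for which the standard recipe was developed, so I will follow it.

I will keep the sample in glycerol-free ammonium acetate and add 0.1% 3-nitrobenzyl alcohol. Using a consistent emitter size and position, I will raise source activation until a protein charge series resolves above the lipid background. I will compare its mass with four times the monomer mass, allowing for bound lipids. Finally, I will isolate it, eject a subunit and check that the product masses and charges add up to the precursor.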